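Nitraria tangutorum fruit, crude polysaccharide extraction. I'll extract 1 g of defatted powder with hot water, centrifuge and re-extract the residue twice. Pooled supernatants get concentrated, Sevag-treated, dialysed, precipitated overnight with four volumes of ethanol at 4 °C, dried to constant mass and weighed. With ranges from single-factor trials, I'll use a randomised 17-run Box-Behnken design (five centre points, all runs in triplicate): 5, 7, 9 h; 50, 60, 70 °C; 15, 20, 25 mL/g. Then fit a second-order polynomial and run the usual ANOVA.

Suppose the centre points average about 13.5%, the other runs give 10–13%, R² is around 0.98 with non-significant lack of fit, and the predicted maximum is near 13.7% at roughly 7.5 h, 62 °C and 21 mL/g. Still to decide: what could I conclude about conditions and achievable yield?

Hot water dissolves polysaccharides out of the powder. More time, heat and liquid help until the accessible material is depleted, after which degradation or handling losses can take over. Sevag treatment removes much of the protein, dialysis removes free sugars and salts, and ethanol precipitates the remaining polymers. The weighed solid is therefore crude polysaccharide. Some bound protein and pigment will remain, but that is part of what a crude yield means, and every run gets the same clean-up.

A Box-Behnken design estimates curvature by comparing the centre with the midpoints of the edges of the factor space. Here the centre beats all the edge runs, which points to a peak inside the ranges. The yields span 100–135 mg per gram, a spread far above weighing error. R² near 0.98 and non-significant lack of fit, judged against replicated centre points, indicate that the quadratic describes the surface adequately.

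Is the predicted maximum an artefact of the fit? It lies only about 0.25, 0.2 and 0.2 coded units from the centre, close to the best-replicated conditions, and exceeds their measured yield by just 0.2 percentage points. It involves no extrapolation, and the data already show nearly that yield. The gain amounts to 2 mg per gram, so the top is fairly flat and the exact coordinates matter little.

Conclusion: within the tested ranges, the best conditions are about 7.5 h, 62 °C and 21 mL/g, and this three-extraction procedure should give roughly 13.5–13.7% crude polysaccharide from the defatted powder. The centre settings of 7 h, 60 °C and 20 mL/g are practically as good and slightly cheaper. Finish with the customary triplicate at the predicted optimum, and report its mean and standard deviation alongside the prediction.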